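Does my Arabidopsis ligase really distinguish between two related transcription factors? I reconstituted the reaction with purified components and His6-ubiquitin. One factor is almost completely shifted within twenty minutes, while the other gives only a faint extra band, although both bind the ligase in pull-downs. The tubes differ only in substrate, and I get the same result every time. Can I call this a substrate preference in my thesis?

**Best answer:** Not yet. His6 on ubiquitin can hinder modification of one substrate and leave another untouched, so your good factor cannot vouch for the poor one. Run both with tagged and untagged ubiquitin at equal concentrations, changing nothing else. Blot for each factor and follow conversion, 1 − U(t)/U(0), where U is the unsaturated, unmodified band. If only the poor factor speeds up, the tag skewed your comparison. Base any preference on initial ligase-dependent rates with untagged ubiquitin. Evidence for this effect is narrow, so let that test decide for your ligase.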